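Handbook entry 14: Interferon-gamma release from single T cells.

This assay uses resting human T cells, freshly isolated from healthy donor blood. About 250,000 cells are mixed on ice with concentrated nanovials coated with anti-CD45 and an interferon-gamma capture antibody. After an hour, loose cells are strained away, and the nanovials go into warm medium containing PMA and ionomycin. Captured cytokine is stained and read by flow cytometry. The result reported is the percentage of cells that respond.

A result rushed out after 30 minutes, on the timing used for plasma cells, would miss many responders. Their soluble blocking antibody is also unnecessary here. It matters when cells are already secreting during bulk loading, so that their product marks other cells' nanovials. These T cells are resting and meet their stimulus only after straining, so follow the ordinary procedure.

1. Wash and chill the cells, and load about 1.4 nanovials per cell without blocker. There is essentially no cytokine to intercept.
2. Leave them on ice for one hour in 1 mL of biotin-free medium, so that they can attach.
3. Rinse twice with cold buffer on a 20 µm strainer. This removes loose cells that would otherwise secrete into the medium.
4. Stimulate the diluted nanovials at 37 °C for about three hours, because cytokine production takes time to start. Confirm the duration with a time course.
5. Stain on ice and gate against an unstimulated aliquot, which shows the background. Report the percentage above that gate.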